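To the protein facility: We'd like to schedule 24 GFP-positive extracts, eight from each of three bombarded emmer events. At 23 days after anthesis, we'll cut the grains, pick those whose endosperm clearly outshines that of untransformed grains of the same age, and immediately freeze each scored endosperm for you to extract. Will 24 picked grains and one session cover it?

Autofluorescence is the usual concern with cereal grains, but your age-matched controls deal with that.

Sorting by a visible marker can also leave an order short when the marker is read in one place and needed in another, since a gene can be on in the first and off in the second. People who pick bombarded wheat by endosperm get about a tenth fewer expressing seedlings than they count on, and from some events none.

That shortfall requires a second tissue, and your job has none. The endosperm that you see fluorescing is the very piece that we will grind, frozen straight after scoring. Send the 24 as planned, labelled by event, and we'll book one session.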